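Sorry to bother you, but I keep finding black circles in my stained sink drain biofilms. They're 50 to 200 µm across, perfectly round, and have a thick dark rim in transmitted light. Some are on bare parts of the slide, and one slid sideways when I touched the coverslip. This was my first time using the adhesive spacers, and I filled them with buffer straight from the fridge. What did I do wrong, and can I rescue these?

Those are almost certainly air bubbles, and your samples are probably fine. Cold buffer releases dissolved gas as it warms, and spacers easily trap air when the coverslip goes on.

If there is enough clear area, simply image between the bubbles. Exclude them and their immediate surroundings from measurements, since they would count as holes in the biofilm. If they cover too much, image what you can first, then gently lift the coverslip, top up with buffer and remount with a fresh spacer. Leave firmly stuck coverslips alone, because prying can tear the film.

For the next batch:

1. Bring the buffer to room temperature and let it stand loosely capped for a few hours, or degas it under vacuum for 10 to 15 minutes.
2. Press the spacer firmly onto dry glass so that air cannot creep underneath.
3. Fill the well until the liquid is slightly domed, keeping the adhesive dry and the biofilm wet. Stop at the pipette's first stop to avoid injecting air.
4. Lower the coverslip slowly from one edge, then press only over the spacer.
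5. Check in transmitted light straight away and again after 20 minutes. Bubbles present immediately were trapped during mounting, while later ones suggest dissolved gas or a leaking seal.

Avoid chasing bubbles out by pressing, as a moving bubble can strip biofilm off the slide.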